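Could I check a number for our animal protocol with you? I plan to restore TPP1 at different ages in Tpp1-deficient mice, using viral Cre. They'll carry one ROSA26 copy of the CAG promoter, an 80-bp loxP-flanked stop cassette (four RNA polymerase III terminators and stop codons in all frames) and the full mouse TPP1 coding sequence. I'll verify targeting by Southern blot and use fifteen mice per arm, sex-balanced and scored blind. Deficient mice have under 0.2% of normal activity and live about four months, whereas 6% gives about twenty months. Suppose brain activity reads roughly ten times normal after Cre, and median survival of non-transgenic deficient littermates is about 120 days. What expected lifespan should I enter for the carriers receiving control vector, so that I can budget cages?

What catches my eye is that the terminators are for RNA polymerase III, whereas CAG drives polymerase II. Polymerase II reads through those short runs of T. Conventional stop cassettes halt it with repeated polyadenylation signals, and your 80-bp cassette has none as described. I would therefore expect plenty of full-length TPP1 message without Cre.

Could the stop codons rescue the design? They only stop ribosomes that have already started upstream, and your coding sequence has its own start codon. Upstream AUGs in the loxP sites or cassette could reduce translation, perhaps considerably, but leaky scanning and reinitiation usually let some through.

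So how much leak would matter? If the induced level is about ten times normal, then 6% of normal is just 0.6% of that output. The cassette would have to block more than 99.4% merely to stay below the level that gives twenty months, and about 99.98% to keep activity below 0.2%. Those figures are rough, particularly if the virus reaches only part of the brain, but I can't see this cassette approaching them. The leak would also be present throughout development, and a Southern blot would not reveal it.

I wouldn't enter 120 days, then. Expect the control-vector carriers to be substantially rescued, probably living around twenty months or more and possibly a normal lifespan. For this construct, I would provisionally budget 24 months or set a fixed study endpoint.

More seriously, mice that already have enzyme cannot tell you what restoring it at different ages does. Before breeding the cohorts, measure brain TPP1 activity in a few uninduced carriers against deficient littermates. If you haven't made the line yet, switch to a multiple-polyadenylation stop or an inverted, Cre-reversible coding sequence, and use 120 days only once uninduced activity matches the deficient level.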